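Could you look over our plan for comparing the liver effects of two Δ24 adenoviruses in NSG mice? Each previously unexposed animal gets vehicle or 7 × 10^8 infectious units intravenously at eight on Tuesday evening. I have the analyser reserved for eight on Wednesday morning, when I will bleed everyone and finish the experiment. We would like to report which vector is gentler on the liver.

Keep Wednesday's bleed, but continue the experiment and sample every group again at 48–72 hours. Twelve hours captures the rise accompanying capsid-associated Kupffer cell death. Later injury, tied to hepatic viral gene expression, can be severe enough in NSG mice to require euthanasia, so set humane endpoints and monitor throughout. Compare ALT, AST and LDH between vectors and against vehicle on both occasions, since neither alone establishes safety. Late toxicity is inconsistent across labs, so first check your vectors in a small pilot spanning 6–72 hours.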